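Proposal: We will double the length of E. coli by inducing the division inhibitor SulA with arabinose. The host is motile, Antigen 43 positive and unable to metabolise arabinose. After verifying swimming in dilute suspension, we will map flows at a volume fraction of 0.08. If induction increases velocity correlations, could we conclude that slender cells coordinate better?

Review: Not yet. Your control examines isolated individuals, whereas your claim concerns interacting ones. Any side effect that requires an encounter will pass that control and be counted as an effect of shape.

The candidate here is adhesion. Elongation with cephalexin can greatly increase aggregation through Antigen 43, even when single cells swim normally. The mechanism is unknown, so for SulA this is only a suspicion. Still, cells stuck together might give the very correlations you would call coordination, and limited evidence suggests that dispersed long cells show weaker or equal collective motion.

Please compare induced and uninduced cultures by microscopy or settling, at 0.08 and your longest observation time. If Antigen 43 causes clumps, use the adhesin deletion Δflu for both lengths. Show that the uninduced mutant retains its parent's collective motion and chemotaxis, and that the induced mutant swims normally without aggregating.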